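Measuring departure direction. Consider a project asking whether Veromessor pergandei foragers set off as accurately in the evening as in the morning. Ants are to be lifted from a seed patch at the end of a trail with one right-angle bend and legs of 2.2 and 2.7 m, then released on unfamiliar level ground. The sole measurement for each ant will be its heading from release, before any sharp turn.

The customary procedure is to follow each ant to its first sharp turn and stop. Its weakness appears when that turn is taken as the beginning of search. Ants of this species, displaced from the food end of an L-shaped route, go on to walk roughly along the inner leg's bearing and scatter only after a second turn. An investigation of search onset must therefore record further and test the later headings.

The present project, however, measures only departure direction. That value is settled before the ant turns, and nothing in a later segment can change it. Extra recording would use time better spent on more ants.

Take the bearing from the release point to the first sharp turn, using each ant once. Express it as a deviation from the homeward bearing of the outer leg, which is the direction these ants initially follow. Calculate the circular mean and mean resultant length for each time of day, and compare the groups' direction and spread. Recording can end at the first sharp turn, as usual.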